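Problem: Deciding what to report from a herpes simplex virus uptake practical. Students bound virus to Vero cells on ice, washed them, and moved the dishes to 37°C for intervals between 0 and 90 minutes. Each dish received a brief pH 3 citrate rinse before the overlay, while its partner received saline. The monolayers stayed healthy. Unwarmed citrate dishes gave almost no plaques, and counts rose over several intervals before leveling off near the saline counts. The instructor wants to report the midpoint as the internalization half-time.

A hasty report might dismiss this midpoint as inflated and throw away a sound measurement. That concern belongs to experiments that stop entry with neutralizing antibody. There, the half-time depends on the reagent and can even exceed that of genome release, although uptake happens first. Human astrovirus 1, for instance, needs roughly two hours to half-escape polyclonal serum but under an hour for half-maximal genome release.

These dishes were treated with citrate, which inactivates surface virus chemically. The nearly empty unwarmed dishes show that the rinse worked, so the usual analysis applies.

1. Divide each citrate count by the count from its saline partner.
2. Plot this protected fraction against minutes at 37°C.
3. Find the neighboring points on either side of 0.5 and interpolate between them.
4. Repeat for each independent run, and give the mean and spread.

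Report the result as the internalization half-time, measured by acid resistance in Vero cells. It needs no correction, and the class has no reason to repeat the practical with longer incubations.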